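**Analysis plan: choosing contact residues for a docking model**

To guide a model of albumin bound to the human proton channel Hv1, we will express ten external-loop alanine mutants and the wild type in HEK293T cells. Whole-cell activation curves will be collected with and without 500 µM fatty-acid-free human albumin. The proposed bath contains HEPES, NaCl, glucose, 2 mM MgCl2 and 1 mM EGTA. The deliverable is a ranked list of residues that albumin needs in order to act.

The ranking requires a wild-type response that a mutation can diminish, and the proposed bath removes it. In HEK293T cells, the metal chelator EGTA at 1 mM shifts human Hv1 activation by roughly −40 mV and conceals albumin's similar effect. An unresponsive mutant would then look just like the wild type.

All constructs will instead be recorded in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no chelator. We will convert current I at voltage V to conductance using G = I/(V − Vrev), where Vrev is the reversal potential. Boltzmann fits will give half-activation voltages before and during albumin. Each mutant's score will be its mean shift divided by the mean wild-type shift.

We will also tabulate baseline midpoints, because a mutant that already opens at very negative voltages could lose its response without losing a contact. A low score alone does not prove that a residue touches albumin. Residues with low scores and near-normal baselines will go to the modellers as candidate contacts.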